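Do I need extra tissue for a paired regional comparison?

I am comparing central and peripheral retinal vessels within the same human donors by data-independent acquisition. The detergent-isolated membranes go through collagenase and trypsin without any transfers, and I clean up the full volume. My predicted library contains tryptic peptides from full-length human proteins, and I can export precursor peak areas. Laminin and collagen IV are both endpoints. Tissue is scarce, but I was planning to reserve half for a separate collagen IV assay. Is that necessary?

For relative signal, it probably is not. Try one preparation before dividing the rest, because collagen IV should be one of your biggest hits.

People often assume that collagenase makes it nearly invisible to a tryptic library. That holds for much of the helix, but the NC1 ends survive, and your workflow keeps them. They are thought to yield enough intense peptides to give a large area despite sparse coverage. That explanation has not been tested directly, so map where your strongest peptides fall.

Verify by centrifugation and microscopy that the membranes have fully dissolved, and make sure the library includes NC1 peptides. For each region, sum the collagen IV precursor areas and express them as a percentage of matrix proteins only. Check that α1 gives about twice the signal of α2, then compare regions within each donor.

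A share in the neighborhood of one sixth would be unsurprising, though your acquisition and software may shift it. Reserve tissue for a calibrated assay if you need absolute content, which these areas may underestimate.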